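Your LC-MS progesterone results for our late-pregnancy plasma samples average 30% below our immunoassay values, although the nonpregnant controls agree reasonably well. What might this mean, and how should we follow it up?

The likeliest explanation is that the immunoassay reads high. Late-pregnancy plasma is rich in progesterone metabolites, including dihydroprogesterones, pregnanolones and their sulfates, and even modest cross-reactivities add up. However, the controls only establish agreement at low concentrations, so we should check our own high range too.

The next possibility is a dilution or range problem in either method. Late-pregnancy progesterone is commonly 100 to 300 ng/mL, beyond most immunoassay ranges, and an unsuitable diluent can bias your results. On our side, detector saturation or progesterone isotopes contributing to the internal standard signal would make high samples read low. If the two methods received different aliquots, handling also matters, particularly because separator gel absorbs progesterone.

I would start with about ten pregnancy samples and a few controls, each split from one tube. We would re-extract them neat and diluted fivefold and tenfold in stripped plasma, while you run three in-range dilutions in the manufacturer's diluent. Both laboratories should also measure stripped plasma spiked to about 200 ng/mL. This is the most informative sample, because it has the high concentration without the metabolites.

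If both methods get the spike right but still disagree on the pregnancy samples, cross-reactivity is strongly favored. If our spike reads low and our corrected results rise with dilution, the fault is ours, and we should reanalyze the samples diluted. If your spike reads high, check your diluent and calibration. Linear dilution alone would not clear the immunoassay, since cross-reactants can dilute in parallel.

Should that leave doubt, repeat the immunoassay after hexane extraction, correcting for recovery. A fall toward our values would implicate polar metabolites, although unconjugated ones will still be extracted. An independent LC-MS laboratory could settle any remaining disagreement.

Meanwhile, please send us the paired results, kit name, dilutions and tube types. Avoid pooling the datasets or applying a 30% correction, because metabolite levels vary between women and with gestation.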